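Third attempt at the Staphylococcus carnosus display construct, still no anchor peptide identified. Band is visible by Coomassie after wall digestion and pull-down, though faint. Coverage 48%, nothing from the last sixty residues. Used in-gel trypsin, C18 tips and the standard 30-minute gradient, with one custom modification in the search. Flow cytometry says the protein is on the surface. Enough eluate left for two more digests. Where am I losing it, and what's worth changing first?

My best bet is that the search is missing it. The anchor peptide carries a mixture of wall fragments, which one custom modification won't cover, and it ends at the sortase cleavage site, which a fully tryptic search of the full-length protein won't allow. Also, roughly thirty of your last sixty residues are removed during sorting, so they will never appear.

Before using any eluate, add a database entry ending at the sorting motif threonine and search the existing data again. If you released with lysostaphin, allow about one to five C-terminal glycines (57.021 Da each), including serine substitutions. If you used a muramidase, expect stems, sugars and cross-linked forms, and treat the next aliquot with lysostaphin to concentrate that signal into fewer species.

The next suspect is peptide size. Find the last trypsin site before the motif, remembering that lysine followed by proline cuts poorly. Wall-spanning regions are often repetitive and proline-rich, so the peptide may be too long to leave the gel or identify well. Choose Glu-C, Asp-N or chymotrypsin by whichever predicts about 8 to 25 residues. If it is instead very short and polar, it probably washes through the C18 tip, so keep the flow-through and try graphitic carbon.

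I'd spend one aliquot on a digest with the best predicted protease, in solution or by SP3 if there's detergent, since gel extraction is costly with a faint band. Use low-binding tubes and a 60 to 90 minute gradient from about 2% acetonitrile, with an inclusion list and singly charged precursors allowed if the peptide is short. A family of peaks spaced by 57.021 Da with shared b ions is your best clue, but iodoacetamide adds exactly the same mass, so skip alkylation in this run.

Hold the last aliquot for targeted MS/MS of any candidates. If none appear, scale up and consider engineering a trypsin site about ten residues before the motif. Flow cytometry shows exposure, so covalent anchoring still needs this confirmation.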